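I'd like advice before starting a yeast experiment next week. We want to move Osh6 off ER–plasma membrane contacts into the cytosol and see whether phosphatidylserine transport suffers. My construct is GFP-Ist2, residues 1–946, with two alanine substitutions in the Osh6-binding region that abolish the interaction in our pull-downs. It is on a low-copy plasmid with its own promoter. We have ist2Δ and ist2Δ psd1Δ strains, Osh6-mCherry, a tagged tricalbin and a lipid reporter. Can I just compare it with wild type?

Yes, go ahead with the direct comparison. Moving Osh6 by altering Ist2 gets difficult when you remove one of Ist2's anchors. The long disordered tail then has a free end, and the protein can mislocalize and appear to aggregate, so a transport defect may only reflect lost functional protein. Your construct runs from residue 1 to 946. It has both anchors and a linker of normal length, so that concern does not apply.

1. Transform ist2Δ cells with the mutant, the matching wild-type plasmid and an empty vector. The null background prevents endogenous Ist2 from recruiting Osh6 and masking the effect. Keep several independent transformants of each.

2. Image GFP-Ist2 with the tricalbin, using the same growth conditions and exposure throughout. Expect overlapping peripheral patches of similar brightness for both proteins. Labs have had mixed results with engineered Ist2, so confirm this in your own cells as you would for any mutant.

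3. Image Osh6-mCherry and calculate the ratio of cortical to cytosolic signal after subtracting background. Some Osh6 is normally cytosolic, so look for loss of cortical enrichment relative to wild type. The empty vector shows what complete loss of recruitment by Ist2 looks like.

4. Follow the phosphatidylserine reporter in parallel strains, choosing a color that you can separate from the Ist2 tag. Compare plasma membrane with internal signal, and treat each independent culture as a replicate.

5. Put the three plasmids into ist2Δ psd1Δ cells, maintaining them with ethanolamine. Wash the cells and spot serial dilutions onto plates with and without it. Wild-type Ist2 should support growth on both.

If the mutant sits at contact sites but fails to recruit Osh6, shifts the reporter inward and grows poorly without ethanolamine, draw the usual conclusion that normal transport depends on Osh6 binding to Ist2.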